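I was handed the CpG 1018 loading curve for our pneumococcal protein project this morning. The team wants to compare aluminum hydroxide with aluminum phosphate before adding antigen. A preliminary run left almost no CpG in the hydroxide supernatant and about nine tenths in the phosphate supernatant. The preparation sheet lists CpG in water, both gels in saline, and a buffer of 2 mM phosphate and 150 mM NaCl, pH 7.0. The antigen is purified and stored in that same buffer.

Can I count missing CpG as adsorbed? The small loss with aluminum phosphate reminds me of LDAO. At 0.05%, it can remove free CpG, probably through precipitation, even at neutral pH in physiological salt with nothing to see. With that detergent around, I would suspect it before believing partial binding to a negative gel, and I would distrust the aluminum-free control too. Labs have had mixed results, so I would check by comparing gel-free tubes with and without it.

But the sheet shows no detergent in any stock, and the antigen will bring none. The cause is absent, so I will run a standard depletion assay.

1. I will prepare a CpG series from 0.05 to 0.60 mg/mL in triplicate, holding each gel at a fixed concentration. Every CpG level gets the usual matching control without gel.
2. I will mix everything for two hours, refrigerate overnight and centrifuge, then draw off the liquid without disturbing the pellets.
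3. I will dilute into the instrument's linear range and read A260 against matching CpG-free blanks. Concentration in mg/mL is the reading times the dilution factor, divided by (25.6 × path length in cm).
4. I will take the bound fraction as 1 − (supernatant concentration/control concentration). Loading is the difference between those concentrations divided by the gel concentration.
5. I will plot loading against free CpG and fit an isotherm where the data support one. If the hydroxide curve has not leveled off, I will extend the range before quoting a capacity.
6. I will compare the results with each gel's zeta potential in buffer alone. I expect the positive hydroxide to bind strongly and the negative phosphate to bind little, which agrees with the preliminary run.

The replicates will tell me whether the small uptake on aluminum phosphate exceeds measurement error. If it does, I will report it as weak adsorption.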